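If few immune peptides are identified after routine desalting, a hasty reader concludes that few were present. Yet this cleanup loses some peptides and carries over polymers and detergents, which probably suppress the others in the mass spectrometer. Any cleanup must be judged partly by what it sends into the detection step.

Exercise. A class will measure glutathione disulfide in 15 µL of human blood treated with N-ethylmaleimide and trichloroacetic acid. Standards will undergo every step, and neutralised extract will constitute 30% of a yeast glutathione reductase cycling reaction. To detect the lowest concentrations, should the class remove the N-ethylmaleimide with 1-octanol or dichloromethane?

Solution. The freshly extracted liquid enters a sensitive reaction almost undiluted, so its residues can diminish the response. Dissolved solvent probably corresponds to the detergents, and enzyme cycling to the mass spectrometer. The processed standards cancel the bias, but weak samples still sink towards the blank.

Choose octanol. The ranking has to be learned: dichloromethane roughly halves the reductase rate, chloroform and ethyl acetate lower it further, and octanol leaves about 95%, probably because it is nearly insoluble in water. Shake the supernatant with five volumes for two minutes, spin and discard the top layer. After three such extractions, less than 1% of the N-ethylmaleimide remains, and the aqueous layer can be neutralised and assayed without evaporation.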